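Neuroanatomists naturally assume that a tracer enters only those neurons in which its receptor gene has been switched on. Yet nearby cells apparently make enough receptor while "off" to admit it, and are miscounted as connected partners.

Yeast geneticists similarly trust an enzyme with a damaged active site to be dead. When abundant, it can still halt growth, probably through residual catalysis, making catalysis seem unnecessary. In both cases, a sensitive system enlarges an overlooked remainder.

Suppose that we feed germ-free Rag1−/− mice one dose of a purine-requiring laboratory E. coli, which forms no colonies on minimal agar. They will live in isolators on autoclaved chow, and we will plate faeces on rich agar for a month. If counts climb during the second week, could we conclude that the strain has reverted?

That inference treats a defect as absolute, when slight residual function can accumulate. The auxotroph matches the silenced receptor or damaged enzyme, and successive divisions provide the amplification. Here the remainder could come from outside, as purines in the gut, and we would wrongly blame mutation.

For this bacterium, that is only a suspicion. However, auxotrophs can multiply in mice without reverting. Toxoplasma ΔompdcΔup, rescued by about 1 µM uracil, can expand and kill Rag1−/− mice, probably on host uracil. They reportedly survive cps1-1, which needs about 32 µM.

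1. Reculture recovered bacteria with and without purine. Continued dependence argues against reversion.
2. Wash the stock and measure growth across twofold purine dilutions, including zero, beside a purine auxotroph known not to multiply in these mice, if one is available.
3. If rescue starts far below the reference, assume growth in vivo.
4. Where non-replication matters, pilot the stricter strain for at least four weeks.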